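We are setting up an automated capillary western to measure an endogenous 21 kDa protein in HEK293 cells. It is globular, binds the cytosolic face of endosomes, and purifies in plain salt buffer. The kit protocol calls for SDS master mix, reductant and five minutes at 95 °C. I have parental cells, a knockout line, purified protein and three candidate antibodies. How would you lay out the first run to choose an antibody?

Test every antibody against both unheated and heated lysate in that first run. Heating in SDS can remove the signal of a membrane-associated protein despite its small size and good solubility. Because this happens in the sample tube, capillaries offer no protection, and a heated-only screen could make you reject three working antibodies while the instrument controls look normal.

1. Sonicate parental and knockout cells on ice with protease inhibitors.
2. Add the reducing master mix, then divide each sample.
3. Hold half at room temperature for 10–15 minutes and half at 95 °C for 5 minutes. Prepare the ladder as the kit directs.
4. Run equal amounts promptly, including purified protein prepared both ways.
5. Choose the antibody and treatment giving the strongest peak that is missing from the knockout. Unheated protein may show a shifted apparent mass.

Support for this effect is limited and comes from conventional blots, so retain the kit's heating step if it performs equally well. If nothing appears, examine unheated membranes and establish a detection limit with spiked, unheated lysate.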